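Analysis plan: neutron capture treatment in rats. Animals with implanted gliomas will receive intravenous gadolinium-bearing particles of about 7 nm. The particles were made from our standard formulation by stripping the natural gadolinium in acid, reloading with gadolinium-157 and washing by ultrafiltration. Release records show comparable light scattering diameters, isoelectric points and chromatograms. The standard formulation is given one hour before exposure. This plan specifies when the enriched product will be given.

We will first measure a fresh time course for both formulations at treatment dose, sampling blood, tumor, normal brain and clearance organs at 1, 4 and 24 hours and 7 days, with at least three rats each. Exposure will be scheduled when blood and brain levels have declined but tumor gadolinium remains high. Taylor dispersion analysis will compare sizes, since light scattering can conceal a 1–2 nm change that may slow renal filtration. Comparable release records cannot justify keeping one hour. Support comes from limited mouse work, so the rat data will govern.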